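Deleting a gene in activated and regulatory T cells is the job of the OX40-Cre mouse. I read today that it also deletes in healthy epidermis and hair follicles, so disease arising in skin cells can be blamed on T cells. Transferring marrow into hosts lacking Cre separates the two. A genetic label's reputation evidently doesn't list everything it marks.

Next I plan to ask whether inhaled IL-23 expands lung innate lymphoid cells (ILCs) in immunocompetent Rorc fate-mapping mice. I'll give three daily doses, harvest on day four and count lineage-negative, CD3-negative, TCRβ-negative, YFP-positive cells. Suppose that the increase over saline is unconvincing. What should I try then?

I too am trusting a genetic label to pick out one population, and any others it marks will be counted under that name. My reporter corresponds to OX40-Cre, and receptor-dim αβ T cells correspond to the epidermis. They would raise counts in both groups and could bury a real ILC expansion, leading me to dismiss IL-23.

I need no transplant, because these cells can be separated by staining. T cells can form roughly 40–80% of the gate even after CD3 and TCRβ exclusion, yet they stay CD5-high. Before changing the dose, I'll repeat with CD5 in its own channel, placing the boundary with a fluorescence-minus-one control and the lung's T cells. Then I'll compare only CD5-negative counts, measured in every mouse.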